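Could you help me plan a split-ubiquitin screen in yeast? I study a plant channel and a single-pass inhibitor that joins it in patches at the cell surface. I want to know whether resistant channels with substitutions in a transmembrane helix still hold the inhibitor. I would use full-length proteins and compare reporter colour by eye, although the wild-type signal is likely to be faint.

Most people would take matching colours as retained binding. That reading fails for bacterial YneA and FtsW, where YneA's transmembrane segment reveals weakened association that the full-length two-hybrid misses. Your reporter may share the problem and, whatever produces it, imaging checks recruitment independently. Compare tagged inhibitor in plant cells carrying each channel, with matched expression, a patch marker and a blot for intact fusion. Then, if a stable fragment reaches patches alone, screen it beside full-length inhibitor and negative controls. Pursue tolerance where recruitment persists, and assign impaired recruitment where both localization and fragment binding fall.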